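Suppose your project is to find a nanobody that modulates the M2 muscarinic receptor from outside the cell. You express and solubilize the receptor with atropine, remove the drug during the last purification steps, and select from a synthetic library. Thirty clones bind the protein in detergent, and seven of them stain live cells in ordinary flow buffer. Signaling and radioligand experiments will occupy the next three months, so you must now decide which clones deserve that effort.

Taking only those seven could cost you your best modulators. A nanobody can contact both the receptor and a drug in its pocket, and bind cells too weakly to detect without that drug. Washing the purified protein does not rule this out. Some ligand may linger during selection, or empty receptor may take different shapes in detergent and membranes. Neither explanation is established.

First, lay out all thirty clones against vehicle, atropine, an agonist, and at least two more antagonists of different sizes and substituents. If space is short, keep vehicle and atropine. Use that exact compound, because one altered functional group can eliminate binding.

Second, give the cells 10 µM ligand for 30 minutes at 4°C. Calculate occupancy as L/(L + Kd), where L is the ligand concentration after dilution, and aim for about 99%. A final 5 µM covers a Kd up to roughly 50 nM, so weaker ligands need more.

Third, add an equal volume of 500 nM nanobody and wait one hour.

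Fourth, keep ligand saturating in every wash, in the secondary stain, and in the tube on the cytometer. If the drug leaves, the nanobody may follow.

Fifth, gate on surface receptor with a separate tag and compare with receptor-negative cells in the same ligand. Start by calling fivefold over background in any condition a hit.

Now sort the hits into ligand-independent, ligand-blocked, and ligand-dependent groups. Clones that never stain remain unassigned pending a permeabilized stain. You may recover few, especially without enrichment for extracellular binders, because no ligand exposes a cytoplasmic epitope on intact cells.

Finally, confirm dependent clones by titration with and without their ligand, and add them to your shortlist. Test their function with that partner present, for instance by titrating atropine against fixed agonist with and without nanobody. Measure radioligand dissociation too, since a nanobody can slow it without obviously changing signaling.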